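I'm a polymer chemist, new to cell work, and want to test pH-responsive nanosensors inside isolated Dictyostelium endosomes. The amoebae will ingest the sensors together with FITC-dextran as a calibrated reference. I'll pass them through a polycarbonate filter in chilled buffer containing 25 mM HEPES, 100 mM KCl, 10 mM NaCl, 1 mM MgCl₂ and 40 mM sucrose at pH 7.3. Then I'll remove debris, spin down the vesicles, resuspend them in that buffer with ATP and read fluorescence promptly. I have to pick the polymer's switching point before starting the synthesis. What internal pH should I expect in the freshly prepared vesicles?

In living Dictyostelium, ingested dextran soon reaches compartments at about pH 5 or below, then moves to nearly neutral post-lysosomes. It's tempting to design for 5, but that acidity depends on continuous pumping, so the question is whether it survives your preparation.

Your buffer is not dilute enough to make osmotic bursting my main concern, and filter lysis is fairly gentle. However, the vesicles spend lysis and centrifugation in pH 7.3 buffer with their ATP diluted away. Chilling slows leakage but also slows the pump, and the abundant potassium and sodium can support exchange for escaping protons. A vesicle can therefore retain dextran and polymer perfectly well while losing most of its acidity, although labs' results on this loss in salty buffers are mixed.

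Would adding ATP restore it? Magnesium and chloride are present, which helps, but recovery requires warmth, time and enough active pumps on the vesicles holding your sensor. Much of this organism's proton pump resides in the contractile vacuole system, which doesn't take up the dextran. I would expect some reacidification at best, and wouldn't count on it in a prompt reading.

The reference needs a little thought too. Escaped FITC-dextran would report buffer pH and imitate neutral vesicles, although pelleting removes much of it. Meanwhile, fluorescein is dim in acid, so a surviving acidic minority could be nearly invisible in the average.

I'd expect the fresh vesicles to read close to neutral, roughly pH 6.5 to 7.3, perhaps drifting down towards 6 once warm with ATP. I'm moderately confident that they will be well above their value in living cells, and less sure of the exact range. My provisional switching point would be about 6.7, with a broad transition. Before committing to the synthesis, run one preparation with FITC-dextran alone, reading it before and after ATP and then with nigericin to collapse any gradient, and centre the polymer on the range you measure.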